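A cell biologist would naturally assume that when the probe antithrombin stops binding, the sugar modification it detects, 3-O-sulfate, has gone. In fact the probe sees that sulfate only within certain motifs. Cells can lose all binding and keep most of the modification.

A biochemist may likewise trust an antibody to see all of the enzyme PTEN. Yet one oxidised form can be detected poorly, probably because the binding site is hidden, so oxidation is underestimated. Each probe reports on a subset that is mistaken for the whole.

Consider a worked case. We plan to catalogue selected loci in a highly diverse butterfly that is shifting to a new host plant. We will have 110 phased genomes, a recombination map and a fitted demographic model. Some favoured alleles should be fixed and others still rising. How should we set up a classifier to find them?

One detector must again cover several forms, and any that lack its cue may vanish from the total. A classifier trained on completed sweeps corresponds to the selective probe, and rising alleles to the unseen variants. The catalogue could omit the newest adaptation.

In simulated mosquitoes, such classifiers call partial hard sweeps mainly linked and only occasionally soft, even when centred, probably because they resemble the margins of completed sweeps. Results elsewhere are mixed, so in butterflies this remains a suspicion to test.

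Whereas the probes need an independent check, a classifier can also be broadened. Train the usual five-class model alongside a nine-class one that adds partial hard, partial soft and their linked counterparts. Use about 2,000 simulations per class, final frequencies of 0.20–0.99 and 11 subwindows, placing sweeps centrally or, for linked classes, in a random flank. Adopt nine classes if held-out tests show most partial hard sweeps recovered at little cost to the original five.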